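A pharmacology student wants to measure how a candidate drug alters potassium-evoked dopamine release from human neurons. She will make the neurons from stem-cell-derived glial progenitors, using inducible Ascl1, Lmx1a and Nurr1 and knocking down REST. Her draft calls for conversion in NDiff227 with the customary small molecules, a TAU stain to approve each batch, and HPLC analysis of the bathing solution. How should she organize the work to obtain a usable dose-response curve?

Question 1. What has to be settled before she chooses drug doses?

She needs enough dopamine-producing cells to give a signal. Her draft medium yields neurons, but only a few percent express tyrosine hydroxylase (TH). A batch could pass the TAU check and still contain very few of the cells her assay depends on, making a flat curve uninterpretable. Cocktail-free B27/Neurobasal raises the TH fraction by roughly tenfold or more without much changing the neuron count.

Question 2. How should she grow the cells?

She should start 2 µg/mL doxycycline on day 1 and maintain it. From day 3, she should feed with Neurobasal plus B27 lacking vitamin A (1:50), L-glutamine (1:100), non-essential amino acids (1:100) and penicillin-streptomycin (1:500). This medium also needs 10 ng/mL NT3, 2 ng/mL GDNF, 2 µM LM22A4 and 0.5 mM dibutyryl-cAMP. It gets no CHIR99021, SMAD inhibitors or valproate. Although CHIR99021 accounts for most of the cocktail's harm in this base, simply deleting it from her draft would miss the contribution of the base itself. She should use the complete recipe.

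Question 3. How does she know when the cultures are ready for the drug?

She should first divide one transduced batch between her draft medium and three versions of B27/Neurobasal: full cocktail, no CHIR99021 and no cocktail. On day 14, she counts TH-positive cells and TAU-positive neurons in each well. About one neuron in five should carry TH without the cocktail, rising to one in three by day 21. More dividing cells will remain, so total protein is a poor stand-in for dopaminergic cell number.

By day 21, cocktail-free cultures release dopamine when depolarized. She should confirm that her HPLC distinguishes evoked from resting release, then run the doses and vehicle controls on three-week cocktail-free cultures, approving each batch by its TH count.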